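How much of a signal belongs to the thing I name it after? I've been reading about plant cells, where chloroplasts can show a green rim of their own at the settings used for green fluorescent protein. A tagged protein then gains a false address, unless untagged cells and fluorescence lifetimes are examined.

In silk gels containing tissue matrix, rising fluorescence reports crosslinking. But the matrix glows too, and dims when the reagents go in, possibly through oxidation, so crosslinking reads low. Both measurements include an uncounted contribution from the specimen.

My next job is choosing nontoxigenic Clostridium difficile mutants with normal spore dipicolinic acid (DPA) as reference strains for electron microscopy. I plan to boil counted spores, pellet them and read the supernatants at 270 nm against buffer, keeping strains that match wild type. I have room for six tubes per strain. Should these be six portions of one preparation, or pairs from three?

Either layout reads a mixture through one optical channel. Whatever else responds there gets counted as target, and repetition reproduces the error. My equivalents of chloroplast and matrix are other ultraviolet absorbers in the supernatant. As with the rim, the error is a false presence: I could adopt an empty mutant as a normal reference.

Spores with negligible DPA can give high A270 without being boiled, and that background varies between preparations. So I'll use three preparations, boiling one tube of each pair for an hour and holding the other at 37°C. I'll report both readings and their difference. The gels warn me that treatment might alter a background, so I'll also confirm DPA in both supernatants by terbium fluorescence, exciting at 270 nm and reading at 545 nm, before accepting any strain.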